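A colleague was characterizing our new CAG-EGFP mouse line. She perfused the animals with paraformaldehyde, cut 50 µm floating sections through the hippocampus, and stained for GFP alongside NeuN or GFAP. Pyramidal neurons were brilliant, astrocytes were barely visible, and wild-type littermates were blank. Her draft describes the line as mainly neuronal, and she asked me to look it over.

That description is premature. Aldehyde fixation probably masks GFP epitopes, so expressing astrocytes can vanish while neurons stay bright. Blank controls cannot reveal missing signal. Before blocking, she should heat sections at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. She should then stain and image them identically to unheated neighbors, with wild-type tissue in both sets. If the GFP-positive fraction of astrocytes rises while controls stay blank, she should heat throughout. Evidence for this step is limited, so her own comparison should decide.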